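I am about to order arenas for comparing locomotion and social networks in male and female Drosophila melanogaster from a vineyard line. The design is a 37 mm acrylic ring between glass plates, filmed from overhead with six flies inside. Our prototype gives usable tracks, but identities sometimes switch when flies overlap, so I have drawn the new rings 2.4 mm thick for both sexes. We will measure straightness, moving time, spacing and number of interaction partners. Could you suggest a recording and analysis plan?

The same ceiling can affect the sexes unequally, even when both walk beneath it. At 2 mm, flies follow less straight paths and meet fewer partners than at 3 mm. Expect the locomotor shift to be around one and a half times as large in females, probably owing to their size, although social effects are broadly similar. Part of your sex difference could therefore come from the rings.

1. Change the drawing to 3 mm of internal height. This matters most. Nothing shows that 2.4 mm is safe, while going taller may add parallax error.

2. Deal with switches during analysis. Load one sex, genotype and treatment per arena, average each metric over its flies, and count each video once. These averages largely tolerate switches, which you should confirm for your metrics by correcting a few videos. Mixed groups and questions about individuals still need correction.

3. Plot occupancy against distance from the wall, and draw a boundary where the peak ends, probably about 3 mm inward. Report edge and centre separately, since central changes in moving time and spacing can vanish in whole-arena values.

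4. If your flies are unusually large or you need another height, pilot both sexes at two heights with independent groups. For each metric and sex, calculate d = (mean at lower height − mean at greater height) / the larger standard deviation. Regress female d on male d, separately for locomotor and social metrics. A slope far from one suggests unequal sensitivity. Inspect d too, especially for straightness and central movement, because both sexes could be affected. A magnitude of 0.2 is small and 0.8 is large.

5. Always use six flies, because extra encounters increase turning. Provide even visible light, since dim red light fragments walking and reduces interactions.

The height advice rests on two heights in one strain, so 3 mm may not be optimal. Step 4 lets you check your own line.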